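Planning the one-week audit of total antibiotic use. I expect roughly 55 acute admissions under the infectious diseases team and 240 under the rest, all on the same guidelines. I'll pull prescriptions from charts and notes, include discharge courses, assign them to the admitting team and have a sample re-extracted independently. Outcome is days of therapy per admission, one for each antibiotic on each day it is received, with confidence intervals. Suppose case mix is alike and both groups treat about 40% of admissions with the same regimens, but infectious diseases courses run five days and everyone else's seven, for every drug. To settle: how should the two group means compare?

Days of therapy per admission is the product of the fraction treated, the number of drugs per treated patient and the days on each drug. With single agents, that gives 0.4 × 5 = 2.0 for infectious diseases and 0.4 × 7 = 2.8 for the rest. Each step of the audit can then be checked for what else it does to those figures.

The counting rule scores a two-drug regimen twice, so a team that combined more often would appear to treat for longer. To erase this gap, infectious diseases would need 40% more drugs per treated patient. Here the regimens are the same and the duration difference applies to every drug, so combinations multiply both means equally and cancel in the ratio.

The records could also trim courses, since inpatient charts stop at discharge and would lose more of a seven-day course than a five-day one. Including discharge prescriptions deals with that, provided courses are followed beyond the audit week. Calendar dates can add a day when dosing starts in the evening, but even six days against eight gives a ratio of 0.75, close to the underlying 0.71. The admitting-team label keeps each course with its own denominator, and occasional transfers would blur the contrast only slightly.

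The infectious diseases mean should therefore be about five-sevenths of the other, or 29% lower. That is 2.0 versus 2.8 days of therapy per admission with single agents, or 3.0 versus 4.2 if regimens average 1.5 drugs. Unequal group sizes affect precision only. With about 22 treated infectious diseases admissions, the single-agent difference of 0.8 has a rough 95% interval of 0 to 1.6, so one week's data may not exclude zero even though the difference is real.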